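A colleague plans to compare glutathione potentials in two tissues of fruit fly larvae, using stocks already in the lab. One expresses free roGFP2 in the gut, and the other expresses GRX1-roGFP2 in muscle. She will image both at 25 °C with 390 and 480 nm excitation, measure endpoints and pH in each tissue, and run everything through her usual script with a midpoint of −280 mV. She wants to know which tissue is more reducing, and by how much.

The imaging plan is reasonable, but the two constructs should not be assumed to share a midpoint. With purified proteins, GRX1-roGFP2 titrates about 10 mV more negative than free roGFP2. If the same is true in flies, her script will make muscle look about 10 mV too oxidizing, enough to create or hide a modest tissue difference. Whether the shift is intrinsic and persists in cells, or arises during titration, has not been settled.

She should titrate the two exact proteins together for 2–3 hours in degassed reduced/oxidized DTT at pH 7.0, calculating buffer potentials from a standard value of −323 mV. For each protein, the 390/480 ratio R and its own endpoints give OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], with k equal to oxidized over reduced intensity at 480 nm. A fit to E = E°′ + 12.85 ln[OxD/(1 − OxD)] then supplies each midpoint.

Because a biased titration could add error, she should run it in triplicate with oxygen strictly excluded, from both reduced and oxidized starting protein. She should read at 3 hours and beyond, then repeat with fourfold more concentrated buffer at identical ratios. Midpoints that vary with these conditions mean the assay must be corrected. If they hold steady and coincide, one value serves both stocks. If a steady gap exceeds the scatter, each stock gets its own, though this does not demonstrate better accuracy in tissue.

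For endpoints, separate treatments with 10 mM DTT and 25 mM H₂O₂ work in Arabidopsis roots, and she should check that they saturate the response in larvae. She can then apply the same equations, subtracting 59.16 × (pH − 7) mV for each tissue. Readings near 10% or 90% oxidation call for an additional sensor of overlapping range.

I recommend proceeding with measured midpoints and reporting them with the pH values. If titration is impossible, she should keep −280 mV for gut, use −290 mV for muscle, and allow about 10 mV of extra uncertainty in the comparison.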